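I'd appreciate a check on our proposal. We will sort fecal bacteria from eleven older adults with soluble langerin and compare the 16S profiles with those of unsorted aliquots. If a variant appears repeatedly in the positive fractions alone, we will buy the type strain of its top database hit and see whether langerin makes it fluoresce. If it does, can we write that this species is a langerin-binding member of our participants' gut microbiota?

No. The lead is worth pursuing, because strains matching such variants can bind specifically, but a 16S match does not establish which species you sorted, and binding says nothing about where an organism lives.

Strengthen the binding test first. Buy every species matching the variant, since your top hit and an equally good match may behave differently. Analyze pure cultures by flow cytometry with 25 µg/mL langerin and a titration spanning 0–50 µg/mL, keeping 2 mM CaCl₂ in the buffer. Fluorescence alone is insufficient. It must be blocked by 20 µg/mL mannan and, separately, by 10 mM EGTA. A failure applies only to that strain as grown, because surface glycans vary with strain and conditions.

Also carry a no-sample blank through staining, sorting and sequencing. Finding the variant there would point to an outside source even if your strain binds beautifully.

Keep the variant out of the enrichment table and drop the residence claim. If the results support them, write two statements: this variant recurred in positive fractions, and this cultured strain binds langerin specifically.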